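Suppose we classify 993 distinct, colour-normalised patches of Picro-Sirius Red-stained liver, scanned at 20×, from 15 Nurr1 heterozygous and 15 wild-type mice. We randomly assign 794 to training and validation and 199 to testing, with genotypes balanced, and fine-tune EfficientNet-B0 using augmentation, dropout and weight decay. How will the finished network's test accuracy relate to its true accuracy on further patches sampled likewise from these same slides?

The liver tissue stopped responding to its surroundings at fixation. Its collagen then bound the dye and was scanned, so every patch carries a frozen record of one mouse and one slide's handling. Nothing about that record changes according to whether the patch goes into training or testing.

One concern is that patches from the same mouse fall on both sides of the split. The network could recognise an animal's tissue texture or residual staining signature and recall its genotype, which could substantially inflate an estimate of performance on new mice. Here, however, the target is further patches from these same slides. Those offer exactly the same clues as the test patches, so any benefit applies equally to both.

Another concern is a lucky split. The training draw affects which network results, but the question concerns that finished network, leaving only the sampling error of 199 test patches. The binomial standard error is roughly 2.1 percentage points at 90% accuracy and 2.8 at 80%. Luck could readily shift the score by a few points in either direction, but a ten-point error would be very unlikely.

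With the test patches kept out of model selection, as the design implies, test accuracy should be an essentially unbiased estimate of true accuracy on further patches from these slides, usually within roughly four to six percentage points at such accuracies. It would not by itself establish that the network recognises Nurr1 genotype in new mice.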